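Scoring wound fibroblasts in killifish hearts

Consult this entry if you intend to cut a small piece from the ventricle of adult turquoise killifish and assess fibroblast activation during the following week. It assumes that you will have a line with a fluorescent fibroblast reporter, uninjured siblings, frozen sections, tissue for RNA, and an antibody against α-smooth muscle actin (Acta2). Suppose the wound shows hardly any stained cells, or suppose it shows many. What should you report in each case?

Co-stain Acta2 with the fibroblast reporter in a few hearts before interpreting either outcome. In adult zebrafish, fibroblasts respond to ventricular resection without detectably inducing Acta2. When the metalloproteinase inhibitor GM6001 blocks regeneration in those fish, non-vascular Acta2+ cells increase but lack the col1a2 fibroblast reporter. Whether killifish behave similarly is an open question. If they do, sparse staining could conceal a response, and plentiful staining could be assigned to the wrong cells.

1. Take a few uninjured and day-seven hearts, adding treated hearts if your design includes a drug. Label Acta2, the reporter and nuclei in the same sections.
2. Inspect vessel walls as your positive control. If they are blank, fix the staining before going further. Leave them out of all counts.
3. Score the lower ventricle, recording each cell as reporter-only, Acta2-only, double-positive or negative. About 650 cells per heart is workable in zebrafish and is a reasonable starting point.
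4. If injury raises Acta2 mainly within reporter-positive cells, adopt double-positive counts as your activation measure.
5. If it rises mainly outside them, withhold the name fibroblast. The first markers to try are tcf21, for fibroblasts and epicardium (the outer heart layer), and fli1a, for the lining of vessels and heart.
6. If it stays flat, measure the killifish counterparts of the activation genes postnb and fn1a/b in the epicardial/fibroblast population. Also count reporter-positive cells on days three and seven, comparing both measures with uninjured hearts. These are the readouts that reveal the response in zebrafish.

Avoid replacing the reporter with col1a2 RNA alone, since the zebrafish heart's inner lining also makes that transcript. If co-labelling proves impossible, write "Acta2+ cells of undetermined identity", drop terms such as "myofibroblast-like", and base your statement about activation on the separate gene measurements.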